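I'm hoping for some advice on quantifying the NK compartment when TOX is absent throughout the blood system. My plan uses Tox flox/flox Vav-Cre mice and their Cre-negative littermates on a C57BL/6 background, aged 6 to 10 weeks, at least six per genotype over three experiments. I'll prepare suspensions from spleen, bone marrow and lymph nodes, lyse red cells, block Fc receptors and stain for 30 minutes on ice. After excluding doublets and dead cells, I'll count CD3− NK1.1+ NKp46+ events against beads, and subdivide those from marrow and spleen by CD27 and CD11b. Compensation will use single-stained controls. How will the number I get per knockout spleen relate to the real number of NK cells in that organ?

Your first losses come between the organ and the tube. Some NK cells stay in the capsule and strainer, and others die or are lost during red cell lysis and washing. Beads correct for the fraction of the tube acquired, but not for cells lost before you add them. Splenic NK cells release fairly readily, and I see no strong reason for TOX loss to change that. Recovery would have to differ severalfold between genotypes to mimic or hide the large deficit expected here.

Next, the recovered cells must fall in your gate. C57BL/6 mice express NK1.1, and TOX deficiency is expected to reduce NK production, rather than leave a normal population that has lost these markers. The earliest NK1.1+ cells have not yet acquired NKp46 and will be missed, while some ILC1s will be included. Both are minorities in a normal spleen, but could make up more of a depleted compartment, as could stray events. They might shift your residual count without erasing a severalfold difference. Inspect the NK1.1+ NKp46− fraction, and add CD49b and Eomes if you need strictly conventional NK cells.

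There is also a problem with one of your other tissues. TOX is needed for lymphoid tissue inducer cells, and Vav-Cre deletes during fetal blood development, so expect knockout lymph nodes to be absent or rudimentary. Record missing nodes as missing, rather than as zero NK cells. The spleen forms without those inducer cells, and any redistributed NK cells that settle there are truly part of its count.

Your number should therefore be a reasonable, somewhat low estimate of the real NK content of the knockout spleen, with roughly the same proportional loss as in controls, and it should reveal a real, marked reduction. Process the whole spleen, scale for the aliquot stained, acquire enough events for the scarce subsets, and report it as NK cells recovered per spleen.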